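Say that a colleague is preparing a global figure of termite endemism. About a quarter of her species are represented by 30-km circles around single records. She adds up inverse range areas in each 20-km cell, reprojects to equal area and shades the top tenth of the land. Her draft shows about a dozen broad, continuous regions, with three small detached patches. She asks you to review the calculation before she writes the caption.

Her calculation is appropriate, and she should keep it.

Inverse-area weighting causes trouble when species drawn around single localities take over the ranking. A 30-km circle covers only 2,827 km², so its weight is large and falls on very few cells. Where many such circles break the top-ranked land into a scatter of isolated spots, adding a constant to every range area is a way to reduce their influence.

Her species list might bring that problem to mind, but the draft already answers the question. With ordinary weights, the shaded land forms broad regions and only three detached patches. There is no widespread speckling to reduce. A constant would weaken the distinction between narrow and wide ranges, which is what her figure is meant to show, and could hide real concentrations of narrow endemics.

The final figure can follow the same steps as the draft:

1. Take each species' range area, A, in square kilometers, treating the circles like any other range.
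2. Assign the species a weight of 1/A in every cell that it occupies.
3. Add the weights of all species present in each cell to obtain rarity-weighted richness.
4. Project the surface to equal area, so that cells at different latitudes represent the same amount of ground.
5. Rank the land cells from highest to lowest, and shade them in that order until 10% of the land area is included.
6. Display everything that passes this threshold, including the three small patches.

The caption should give the grid size, the weight, the threshold and the fact that about a quarter of the species were drawn as 30-km circles. Those details let a reader reproduce the map. Tell her to write it and submit the figure as it stands.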